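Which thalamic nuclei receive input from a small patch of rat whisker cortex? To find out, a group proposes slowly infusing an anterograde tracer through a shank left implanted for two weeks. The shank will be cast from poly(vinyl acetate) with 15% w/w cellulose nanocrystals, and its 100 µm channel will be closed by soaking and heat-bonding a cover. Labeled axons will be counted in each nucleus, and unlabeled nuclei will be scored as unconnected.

To a first approximation, axon count equals projection size multiplied by the fraction of source neurons labeled. That fraction depends on tracer leaving the shank. A zero can therefore mean either no projection or no delivery, and the channel must stay open through two stages.

The first is assembly. Cast 100 µm channels in this composite lose at least half their depth on soaking and bonding, while pressed ones hold their form. So cast from DMF on PDMS, vacuum-dry at 60 °C for a week, and press the film on its mold between PTFE sheets at 90 °C for an hour. Soak it and a pressed cover overnight in water at 20 °C, then bond at 50 °C for 15 minutes.

The second is implantation. Even pressed 100 µm channels sometimes collapse in rat cortex, despite having carried air on the bench. The width should therefore drop to 50 µm, with two angled side outlets to reduce debris.

Use pressed 50 µm shanks, and score an empty nucleus only in brains with a clear cortical tracer deposit.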